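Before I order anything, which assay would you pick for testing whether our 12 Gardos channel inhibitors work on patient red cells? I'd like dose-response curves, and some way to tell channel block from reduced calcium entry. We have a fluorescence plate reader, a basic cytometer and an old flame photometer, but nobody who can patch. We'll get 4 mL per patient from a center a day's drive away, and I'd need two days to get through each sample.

I'd measure net potassium loss on the flame photometer, with cytometry as the calcium counterscreen.

Wash cells, remove the buffy coat and suspend at 2% hematocrit in HEPES saline with 4 mM KCl, 1 mM calcium, glucose, 100 µM ouabain and 10 µM bumetanide. Preincubate with compound for 20 minutes at 37°C, then add about 2 µM A23187. Stop while loss is still linear (pilot 2 to 10 minutes on healthy blood), wash in ice-cold isotonic magnesium chloride with EGTA, lyse, and normalize potassium to hemoglobin.

Eight concentrations in duplicate at 0.25 mL each use about 1 mL of packed cells. That is tight for anemic patients, so rank compounds on healthy blood first. Include vehicle and 1 µM senicapoc controls, and keep hematocrit fixed because it shifts potency.

To separate the mechanisms:

- Reduced potassium loss with ionophore points to channel block, since native calcium entry is bypassed.
- A smaller Fluo-4 response to 5 µM lysophosphatidic acid suggests reduced entry. Use high-potassium buffer to remove Gardos-driven voltage changes, and ionophore controls to catch quenching.

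Ship and hold blood in citrate-phosphate-dextrose-adenine (CPDA) at 4°C with a healthy travel control, since fuel and cold help keep resting calcium stable. Let cells equilibrate in assay buffer, as restoring calcium can briefly overload them. Your second assay day means blood two to three days old. Stability varies between labs and patient cells may deteriorate faster, so check baseline calcium and potassium over that delay beforehand, run flux first and repeat senicapoc daily. If the photometer proves unreliable, ionophore-induced resistance to hypotonic lysis makes a good plate assay, provided your reader measures absorbance.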